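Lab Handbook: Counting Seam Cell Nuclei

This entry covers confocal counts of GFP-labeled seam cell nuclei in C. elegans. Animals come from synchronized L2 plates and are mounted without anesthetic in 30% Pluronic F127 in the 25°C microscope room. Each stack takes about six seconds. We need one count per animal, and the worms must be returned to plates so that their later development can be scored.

Use the ordinary gel mount. Crawling becomes a problem with adults, which cover about 120 µm in five seconds in this gel and still manage around 25 µm with 40 µm spacers. Holding them to 1–2 µm requires 30 µm spacers, which flatten them to half their width or a little less and are well tolerated briefly. These animals are L2 larvae, however, and larvae stay still in the gel alone.

1. Dissolve F127 at 30% w/v in cold water and store it at 4°C, so that it stays liquid. Leave out beads, since larvae need no compression.
2. Pick about ten larvae into 10 µL of buffer on a slide. The drop keeps them from drying while you work.
3. Place cold F127 around the drop and on a coverslip. Complete the mount within two minutes, because the solution gels at about 12°C.
4. Lower the coverslip with the gel facing down and flatten the gel gently. It only needs to displace the buffer and surround the animals.
5. Leave the slide at room temperature until it sets, because the set gel provides the restraint.
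6. Follow one nucleus in each of several larvae at six-second intervals. Results with these mounts are mixed across labs, and this confirms stillness over the length of your own stack.
7. Collect the stacks, aiming to finish within ten minutes to limit stress. Count each nucleus once, following it through adjacent planes to avoid duplicates.
8. Lift the coverslip and add buffer to dissolve the gel. Pipette the freed larvae onto a plate, which avoids having to pull them out of solid gel.
9. Keep unmounted siblings alongside them and compare the two groups, so that any effect of handling is not mistaken for a developmental phenotype.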